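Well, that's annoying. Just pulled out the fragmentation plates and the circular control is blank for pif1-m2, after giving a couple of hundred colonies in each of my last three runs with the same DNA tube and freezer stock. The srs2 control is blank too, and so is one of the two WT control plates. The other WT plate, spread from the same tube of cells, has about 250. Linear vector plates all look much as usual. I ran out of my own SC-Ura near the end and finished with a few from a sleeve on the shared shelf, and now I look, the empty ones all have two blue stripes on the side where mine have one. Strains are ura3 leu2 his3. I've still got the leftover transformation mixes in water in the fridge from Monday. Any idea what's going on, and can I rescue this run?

The two-stripe plates are almost certainly a different medium, probably SC-Leu or SC-His, on which your Ura+ transformants can't grow. The same WT cells giving 250 on one plate and none on the other clears the cells and DNA. Ask the sleeve's owner, or patch a Ura+ colony onto both types.

You can probably rescue it, as cells usually survive a few days in cold water. Resuspend the leftovers and plate them today on known SC-Ura. Replate linear and circular mixes for every strain, including WT, because survival may differ and new controls won't match Monday's linear counts.

If the counts are decent, use the new ratios and note the storage. If they're sparse, or disagree with your earlier runs, repeat the transformation.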